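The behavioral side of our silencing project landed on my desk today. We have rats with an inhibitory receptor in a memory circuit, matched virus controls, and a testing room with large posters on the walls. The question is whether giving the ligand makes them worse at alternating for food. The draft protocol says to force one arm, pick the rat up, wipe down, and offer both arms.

What could a partly silenced rat still use here? Body turns come to mind, but rats use those poorly once picked up. That doesn't let me skip maze rotation, though, because its real job is to spoil the cues on the apparatus. My cloth reduces odor and leaves every seam and scuff. Those could carry an impaired animal to a normal score.

I'll therefore plan fixed and rotated versions from day one. If I sprang rotation on them after a null result, I'd be testing surprise too. Roughly twelve regular sessions, then four or more rotated ones without drug, should make both familiar.

A swiveling cross lets me keep the start at south and the barrier at north. After each sample I'll swing it 90° or 180°, mixing angles and directions so that no physical arm predicts food. Correct means the other side of the room. Both versions get the same handling and about ten seconds' delay, in counterbalanced order.

I'll examine virus-by-drug in each, and claim they differ only with a three-way interaction. The evidence is thin, with no direct comparison against cleaning, and I need to see my controls coping well first.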